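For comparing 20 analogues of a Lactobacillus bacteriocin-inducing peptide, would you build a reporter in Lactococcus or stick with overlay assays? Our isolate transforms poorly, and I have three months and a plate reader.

I would skip the reporter and turn the overlay into a liquid induction assay using your own isolate. It needs no transformation, keeps the native receptor and should rank 20 analogues comfortably within three months.

- First obtain nonproducing cells, usually by washing and heavily diluting the culture to break autoinduction. Confirm that the parent peptide restores production.
- Add analogues in tenfold steps from 0.01 nM to 1 µM, then refine around the active range. Include vehicle and a parent curve each time, and harvest at matched OD in late exponential phase.
- Neutralise and filter the supernatants, then test twofold dilutions against a sensitive indicator in 96-well plates. Plot the dilution giving 50% growth inhibition against inducer concentration, using three independent cultures.

Test each analogue directly on the indicator too, since some inducing peptides are antimicrobial. Low-binding plastic and 0.1% Tween 80 reduce adsorption losses. To find antagonists, retest inactive analogues with the parent near its EC50.

Give the pilot two or three weeks. If killing is too variable, use RT-qPCR of the bacteriocin gene. Overlays are enough if you only need active or inactive calls. A Lactococcus reporter becomes worthwhile if you cannot switch native production off or expect many more analogues, but transferring the kinase, regulator and promoter could take half your time.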